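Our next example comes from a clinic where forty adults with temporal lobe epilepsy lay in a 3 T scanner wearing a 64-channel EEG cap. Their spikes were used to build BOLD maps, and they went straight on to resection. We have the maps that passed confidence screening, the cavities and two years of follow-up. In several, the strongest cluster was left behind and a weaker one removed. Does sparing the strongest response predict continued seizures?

You may remember that such maps need special care when electrodes are inside the brain during scanning. Implanted contacts reduce the signal around them, which may push the real focus down the ranking. There, we withhold a prediction if a weaker cluster was resected, and expect failure only if none was.

But look at how these people were recorded. They wore a cap. No contact sat beside the focus, so we have no such reason to distrust the ranking, and we can proceed in the ordinary way.

Coregister each map with its cavity. Count it as concordant if the peak was removed, or if it lies within 2 cm and its cluster overlaps the cavity. Count it as discordant if the strongest cluster was spared, including those cases where a weaker one came out. Cross these groups with Engel I–II versus III–IV, run Fisher's exact test, and give predictive values with confidence intervals.

Read discordance as pointing towards a worse outcome. Results vary from lab to lab, though, so check that reading against your own table.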